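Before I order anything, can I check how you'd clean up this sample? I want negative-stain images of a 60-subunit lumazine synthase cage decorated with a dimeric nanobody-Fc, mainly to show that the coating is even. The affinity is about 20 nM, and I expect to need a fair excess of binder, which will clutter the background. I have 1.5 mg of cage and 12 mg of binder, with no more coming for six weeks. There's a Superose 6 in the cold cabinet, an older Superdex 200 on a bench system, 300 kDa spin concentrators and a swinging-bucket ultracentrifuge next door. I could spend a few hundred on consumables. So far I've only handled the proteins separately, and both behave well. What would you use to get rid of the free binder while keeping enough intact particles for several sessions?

I'd use the Superose 6, but test the mixing first, because a dimeric binder can crosslink the cages and precipitate your stock.

1. Add 10 µg of cage to binder with rapid mixing at room temperature, trying one, two and four dimers per subunit (roughly 50, 100 and 200 µg). Keep the cage near 0.05 mg/ml.
2. After 30 minutes, check for haze and stain a little of each. Chill and rewarm the rest, since some such complexes precipitate cold and redissolve warm. If yours does, or you can't tell, keep the spin, column, buffer and fractions at room temperature.
3. Scale the lowest ratio giving separate cages to 100 µg, spin briefly and run the column, collecting the peak after the void.
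4. Stain immediately at 20 to 50 µg/ml, before binder dissociates. Stained grids keep for months, covering all your sessions.

Skip the concentrators, which encourage aggregation. If clumping persists at room temperature, use monomeric nanobody, or if the coating falls off, try GraFix next door.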